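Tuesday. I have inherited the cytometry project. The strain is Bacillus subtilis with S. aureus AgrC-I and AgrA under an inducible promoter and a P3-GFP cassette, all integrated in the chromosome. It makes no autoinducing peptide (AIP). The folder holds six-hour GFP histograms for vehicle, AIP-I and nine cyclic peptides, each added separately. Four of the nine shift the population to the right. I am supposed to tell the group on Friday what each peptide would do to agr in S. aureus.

Above all, I need to run every peptide together with AIP-I, including the four that look like activators. A rightward shift alone is ambiguous, because native inhibitors can turn on AgrC-I in B. subtilis. AIP-III reaches something like 70% of the cognate response in this host, and reading cells individually gives me no reason to think I have escaped that. The figure applies to plasmid reporters at 24 hours and rests on limited evidence, so I will pilot our integrated strain at both times.

For F, I will use mean GFP of gated single cells minus that of a GFP-free strain, in place of blank-corrected fluorescence per OD600. My first tubes will be uninduced, induced with vehicle, and induced with saturating AIP-I. AgrA has activity without any peptide, which could leave me only a twofold window. If the vehicle tube is bright, I will look at an AgrA-only strain and try an inducer series, checking growth and inhibitor behaviour again.

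Next I want several known inhibitors on their own. I expect AIP-II at or below vehicle and AIP-III up toward AIP-I, but those tubes will tell me.

Then I can score the nine as (F_sample − F_vehicle)/(F_AIP-I − F_vehicle). Negative numbers stay, since they may reflect inverse agonism. Beside each score goes the competition result. Anything that brightens cells alone but dims the AIP-I response gets recorded as a partial agonist here and a possible inhibitor natively. I will rank only after dilution series, since one dose can hide real differences.

Finally, the calls we care about must go through an S. aureus reporter. Borrowing a whole-operon Bacillus strain would be easier, but AIP-III does not inhibit that either. Most directions will probably agree, though I cannot assume it for any one peptide, nor carry over the sizes. Friday's slide will say that these are B. subtilis results awaiting native confirmation.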